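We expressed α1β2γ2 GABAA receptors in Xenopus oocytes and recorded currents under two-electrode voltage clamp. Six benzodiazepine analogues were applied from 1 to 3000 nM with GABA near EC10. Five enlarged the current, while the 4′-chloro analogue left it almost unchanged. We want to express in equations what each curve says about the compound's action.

Suppose a compound adds a fraction p through the classical benzodiazepine site and removes a fraction q elsewhere. If the actions are independent,

A = I(GABA + compound) / I(GABA) = (1 + p)(1 − q).

Then A equals 1 whenever q = p/(1 + p). Potentiation by half and inhibition by a third therefore look exactly like inactivity, a particular concern with 4′ halogens.

Two unknowns require a second measurement. Flumazenil blocks the classical site, sending p toward zero:

B = I(GABA + flumazenil + compound) / I(GABA + flumazenil) ≈ 1 − q.

So repeat the flat analogue's entire curve with 3 µM flumazenil, pre-applying both drugs and confirming that diazepam potentiation is abolished. Rundown would masquerade as q, so correct both ratios against time-matched controls.

Across at least four independent experiments, look for B falling with concentration to a plateau whose confidence interval excludes 1. That is consistent with opposing actions. If B also stays flat, no modulation is detectable.

Evidence for cancellation is limited, but the model makes a checkable prediction: receptors lacking a functional benzodiazepine site should show inhibition without flumazenil.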